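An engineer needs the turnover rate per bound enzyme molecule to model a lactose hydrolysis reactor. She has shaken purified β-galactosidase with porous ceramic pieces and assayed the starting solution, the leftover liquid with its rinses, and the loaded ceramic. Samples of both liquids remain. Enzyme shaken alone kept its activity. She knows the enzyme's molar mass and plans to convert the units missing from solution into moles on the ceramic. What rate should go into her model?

The rate is carrier activity divided by moles bound, so first derive what the measurements say about the amount bound.

Let the starting solution contain P₀ mg of protein and A₀ units, with specific activity a₀ = A₀/P₀. During shaking, B mg binds. The enzyme still dissolved may also lose a fraction f of its activity. This damage can depend on the ceramic being present, so stability without ceramic does not establish that f is zero.

The leftover liquid and rinses then contain

P₁ = P₀ − B and A₁ = (1 − f)a₀P₁.

Converting the missing units into milligrams gives

(A₀ − A₁)/a₀ = B + fP₁.

Her planned conversion therefore includes fP₁, inactive enzyme that never bound. This term matters most when binding is low. If a fifth binds and the remainder loses a quarter of its activity, fP₁ equals B. The apparent loading doubles and the turnover rate halves.

The protein equation contains no f, so she should proceed from it.

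1. Measure P₀ and P₁ in the saved liquids, using buffer shaken with ceramic as the blank.
2. Check for precipitate, which would masquerade as bound protein.
3. Compare A₁/P₁ with a₀. A decrease beyond replicate error indicates inactivation in solution.
4. Calculate B = P₀ − P₁ and yield = B/P₀. Call (A₀ − A₁)/A₀ the apparent yield.
5. Take the rinsed ceramic's activity, A_obs, measured under the same conditions as the liquids, and calculate effectiveness = A_obs/(Ba₀).
6. With activity in µmol/min and molar mass M in kDa, calculate the turnover rate as A_obs × M/(60B) per second.

That rate belongs in the model, for the conditions assayed. The derivation assumes nearly pure enzyme, so that protein mass represents enzyme mass. It assumes no particular value of f, which she must determine for her own ceramic.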